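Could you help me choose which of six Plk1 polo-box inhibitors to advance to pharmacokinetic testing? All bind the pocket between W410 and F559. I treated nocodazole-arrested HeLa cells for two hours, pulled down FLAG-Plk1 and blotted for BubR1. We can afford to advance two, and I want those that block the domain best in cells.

Hold off on ranking them by BubR1. Its docking site is primed by Cdk1, whose activity probably falls when Plk1 is inhibited. A third to over half of the signal can vanish without competition, even with nocodazole and okadaic acid, so you could advance the wrong pair.

1. Switch to PBIP1/CENP-U, which Plk1 primes itself. Resolve its slow, phosphorylated band and use an antibody that detects it.
2. Calculate R = background-subtracted phospho-PBIP1 / precipitated bait, then F = R(compound) / R(vehicle).
3. Repeat with F559D bait, after confirming in vitro that it binds phosphopeptide and resists each compound. Any loss from fully resistant bait is indirect or off-target.
4. Measure both PBIP1 forms in the inputs, since the mutant cannot exclude reduced self-priming in wild-type cells. If the upper form fades, cut the dose or time.
5. At matched exposure, advance the two with the largest wild-type 1 − F whose resistant-bait F stays near 1.

Evidence is limited and laboratories disagree, so probe the F559D samples for BubR1 to see whether your cells show the indirect loss.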